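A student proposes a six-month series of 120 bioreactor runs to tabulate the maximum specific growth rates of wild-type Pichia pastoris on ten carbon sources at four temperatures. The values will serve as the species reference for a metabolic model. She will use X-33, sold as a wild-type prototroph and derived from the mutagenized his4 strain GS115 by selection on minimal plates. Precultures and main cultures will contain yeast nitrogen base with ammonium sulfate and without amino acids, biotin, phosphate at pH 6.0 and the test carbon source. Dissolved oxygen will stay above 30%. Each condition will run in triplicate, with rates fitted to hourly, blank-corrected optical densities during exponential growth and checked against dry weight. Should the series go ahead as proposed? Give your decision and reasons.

The answer depends on what the cells carry into the reactor, so start with their history. GS115 came from mutagenesis, which scatters changes across the genome along with the one being sought. Selection on minimal plates then demanded only enough histidine synthesis to form a colony. It did not remove the other mutations, and it does not by itself prove that the pathway regained full capacity. The label on X-33 therefore establishes prototrophy, but not wild-type growth rates.

Those cells next enter a preculture without amino acids, on the test carbon source. That disposes of rich-medium carryover and most adaptation lag. It also means they must make all their own histidine, so any incomplete restoration could cap growth, especially on the best substrates. Other inherited mutations might matter only on one carbon source or at one temperature, distorting the table in a way no single correction could repair.

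In the reactor, biotin is supplied, the medium is buffered and oxygen stays above 30%, so I see no obvious limitation there. Hourly readings are adequate for doubling times of a couple of hours or more, and dry weights cover changes in light scattering. The measurements should be good. However, triplicates and dry weights would all agree just as well for an impaired strain, and nothing in the 120 runs would reveal the impairment before it entered the model as a property of the species.

I cannot say that X-33 actually grows more slowly under these conditions. I am confident that its pedigree makes it an unsafe species reference. A quick comparison on glucose would not clear it for all forty conditions, whereas changing strains now costs very little.

The series should not go ahead with X-33. Have her obtain the unmutagenized parent of this lineage, which I know as NRRL Y-11430 or CBS 7435, now classified as Komagataella phaffii. She should run the same design with that strain and name it in the table.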